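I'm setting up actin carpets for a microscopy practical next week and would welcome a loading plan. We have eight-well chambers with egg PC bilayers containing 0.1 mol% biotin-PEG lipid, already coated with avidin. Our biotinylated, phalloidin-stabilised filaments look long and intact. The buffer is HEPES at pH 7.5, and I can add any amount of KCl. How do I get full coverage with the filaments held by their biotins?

Most people would first try 500 mM KCl or more to prevent nonspecific adhesion. That risks sparse carpets, because avidin's positive charge helps negatively charged filaments get near enough to bind, and salt masks it.

Use 50 mM KCl. Give each well 10–100 nM actin every ten minutes until coverage plateaus, then wash at 50 mM.

Test specificity separately in a well preblocked with biotin, and move to neutravidin if much actin stays there. Intermediate salt is poorly characterised, so try a few concentrations beforehand if the class needs it.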